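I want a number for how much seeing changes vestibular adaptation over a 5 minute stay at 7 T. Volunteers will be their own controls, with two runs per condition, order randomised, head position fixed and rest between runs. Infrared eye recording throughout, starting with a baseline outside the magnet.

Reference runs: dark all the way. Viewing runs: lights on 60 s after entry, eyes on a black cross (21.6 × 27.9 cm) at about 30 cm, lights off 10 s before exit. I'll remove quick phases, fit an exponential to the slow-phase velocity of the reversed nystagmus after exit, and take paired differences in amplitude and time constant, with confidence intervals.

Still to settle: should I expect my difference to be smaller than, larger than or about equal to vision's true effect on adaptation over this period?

The signal begins as a steady Lorentz force on the endolymph, which is identical across conditions when head position is fixed. The brain builds an opposing bias, and exit exposes that bias as reversed nystagmus. Fixation also suppresses eye movement directly, but this suppression ends within seconds of darkness, so it is left behind before measurement.

The first possible loss is at the retina, where a cross might supply too little feedback to reveal a large visual effect. However, this target spans roughly 40 by 50 degrees, and fixation on even a small target strongly suppresses vestibular nystagmus. Both retinal slip and the command cancelling the drift are therefore available to guide adaptation. A stationary full-field pattern would report the same error, so a large hidden effect would require a mechanism driven almost exclusively by the far periphery, which is unlikely.

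The second loss is in timing. Vision acts for 230 of the 300 seconds, and its contribution fades slightly before exit. The missing first minute is also the part least remembered at exit. Assuming adaptation time constants of a few minutes, roughly 80 to 85% of a continuous viewing effect would remain. Further decay during withdrawal scales both conditions similarly, while removing quick phases preserves slow-phase velocity, so fits referenced to the same exit time retain the comparison.

The difference should be about equal to vision's true effect, with only a modest shortfall if extrapolated to five full minutes of viewing. A near-zero difference with narrow intervals would mean that vision contributes little over this period.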